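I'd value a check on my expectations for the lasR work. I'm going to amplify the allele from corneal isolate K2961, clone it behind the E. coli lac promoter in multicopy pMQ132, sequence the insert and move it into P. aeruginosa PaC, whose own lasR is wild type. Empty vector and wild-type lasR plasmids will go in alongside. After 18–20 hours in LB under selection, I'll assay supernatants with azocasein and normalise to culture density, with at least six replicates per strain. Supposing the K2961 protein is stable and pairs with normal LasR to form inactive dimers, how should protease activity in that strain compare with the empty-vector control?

My first question is whether there will be enough mutant protein to tie up the native LasR. The E. coli lac promoter works in P. aeruginosa, which has no native LacI, so I expect constitutive expression without IPTG. With several plasmid copies or more, the mutant should already be present when quorum sensing switches on.

If subunits pair randomly, equal amounts of mutant and normal protein leave a quarter of all dimers active. Because the total pool has doubled, that is half the original number of active dimers. A fivefold excess leaves roughly a sixth, and a tenfold excess roughly a tenth. Native lasR expression rises with density, but it seems unlikely to outpace a stable protein expressed from a multicopy plasmid.

Next I wonder whether the control could plateau and let the mutant strain catch up by 18 to 20 hours. Residual LasR and the Rhl system can support some late protease production. However, secreted protease accumulates, and elastase, a major contributor to azocasein digestion, depends strongly on LasR. I would expect a narrower gap at worst, and I would dilute supernatants enough to keep the control within the assay's linear range.

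I therefore expect clearly lower protease activity per unit culture density with the K2961 allele than with empty vector, plausibly by severalfold as a rough estimate, though not down to zero. The wild-type lasR plasmid should give activity similar to or above empty vector, supporting a dominant-negative effect of the allele.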